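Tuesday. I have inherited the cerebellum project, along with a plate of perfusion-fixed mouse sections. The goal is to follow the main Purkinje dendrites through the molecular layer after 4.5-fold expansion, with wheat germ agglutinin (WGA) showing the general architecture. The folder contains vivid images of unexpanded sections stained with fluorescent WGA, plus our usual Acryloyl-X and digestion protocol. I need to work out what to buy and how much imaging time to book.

My first thought is to divide those intensities by 4.5³, about 91. But that assumes all the label stays, and the real multiplier is R/91, with R the retained fraction. What would hold WGA in the gel? Acryloyl-X reacts with amines, and this lectin has few lysines. I could lose much of it, and borrowing the antibody figure of roughly 50% would only hide my ignorance.

I need a carrier with its own anchors from the start, so I will buy biotinylated WGA, acrylamide-modified streptavidin and a biotin-coupled dye. After mild permeabilization, the lectin goes on overnight, then the streptavidin overnight, with washes after each and no free biotin. Only then do I anchor and gel, so the streptavidin copolymerizes where the lectin bound. Once I have digested and cleared the protease, I add dye, wash and expand.

Reports from other labs disagree, and the loss is only described qualitatively. I will therefore pilot this next to the fluorescent conjugate and a section without lectin, which will expose endogenous biotin and nonspecific binding. The booking can wait until I have exposures from those expanded gels.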